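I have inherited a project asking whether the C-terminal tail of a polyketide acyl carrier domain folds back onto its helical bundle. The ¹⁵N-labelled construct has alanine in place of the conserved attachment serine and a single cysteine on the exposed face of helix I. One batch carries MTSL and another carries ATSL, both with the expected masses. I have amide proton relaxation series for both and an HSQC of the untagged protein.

A diamagnetic reference works only if it samples the same conformations as the paramagnetic protein. I should therefore ask whether exchanging the labels could change anything here. It can when they ride on a flexible phosphopantetheine arm, where ATSL may make the arm stick in two long-lived states and double the important peaks. For such a sample I would reduce the MTSL protein with ascorbate.

My construct, however, lacks the attachment serine, so it has no arm. Both labels sit on an ordinary surface cysteine, and the ATSL batch is a reasonable reference. I will use the data I have.

First I will do the overlay that any reference deserves, checking that the ATSL peaks are single and lie near those of the untagged protein. Then I will fit each decay and calculate Γ₂ = R₂(MTSL) − R₂(ATSL). Elevated values in the tail would indicate that it visits the labelled face of the bundle. If any tail peaks vanish altogether, I will record only that they come within roughly 10 Å of the label at least transiently.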